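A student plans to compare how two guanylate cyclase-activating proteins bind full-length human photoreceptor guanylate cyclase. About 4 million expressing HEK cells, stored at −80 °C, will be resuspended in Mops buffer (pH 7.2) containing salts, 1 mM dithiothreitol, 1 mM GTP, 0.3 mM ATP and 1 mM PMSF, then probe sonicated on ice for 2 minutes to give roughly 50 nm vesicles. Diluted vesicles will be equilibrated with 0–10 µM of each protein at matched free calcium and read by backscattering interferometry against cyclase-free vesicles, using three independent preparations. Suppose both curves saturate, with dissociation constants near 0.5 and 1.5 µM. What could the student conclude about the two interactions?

Sonication could damage the cyclase, chiefly through heating. A probe delivering a few watts for two minutes can warm a small sample considerably, so effective cooling matters. However, the enzyme stays in its own bilayer, on ice, with reductant, nucleotides and protease inhibitor, and a 50 nm vesicle readily accommodates it. Losing some molecules, or sealing their binding sites inside vesicles, would reduce the signal without shifting the dissociation constant. A misleading result would require much of the enzyme to survive with altered but still saturable binding, which is less likely. A cyclase assay before and after sonication would confirm this cheaply.

Depletion could also distort the curves. At roughly 10⁵ to 10⁶ copies per cell, four million cells supply about 1 to 7 pmol of cyclase, or a few nanomolar in a millilitre before dilution. That is about a hundredfold below the tighter constant, so free and added activator concentrations are effectively equal. Similarly, nanomolar enzyme turning over roughly once per second consumes only micromolar GTP per hour, against a millimolar supply, and dilution lowers both together. The 10 µM endpoint gives about 95% and 87% occupancy, enough to fit both plateaus, while the reference vesicles account for bulk refractive index and general membrane binding.

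The student can conclude that both proteins bind the membrane-embedded cyclase with moderate, roughly micromolar apparent affinity, and that one binds about threefold more tightly at this calcium concentration, a difference of roughly 2.7 kJ/mol. The curves do not establish which activates more strongly or whether they share a site.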